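I could easily mistake a sluggish endolysin for an inactive one. These enzymes burst bacteria, and an impaired variant can do little for an hour yet clear the suspension by three, possibly because wall damage has to build up. What I take from this reading is that a run timed for the best performer can't separate "late" from "never".

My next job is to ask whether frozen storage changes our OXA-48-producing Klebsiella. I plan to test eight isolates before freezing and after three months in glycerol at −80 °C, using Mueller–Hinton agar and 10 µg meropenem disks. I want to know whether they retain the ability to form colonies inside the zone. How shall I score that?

Again I would be declaring an ability lost in something possibly weakened, when weakness may only lengthen the wait. The survivors near the disk stand in for the variant enzyme, visible colonies for clearing, and my habitual next-morning reading for the short run. If storage merely delays them, I'd wrongly blame it for abolishing the trait. I don't know that it delays them, but even ordinary OXA-48-like producers can look clear at 20 hours and show colonies at 40.

On both occasions, then, I'll measure and photograph at 18–20 hours, write "undetermined" beside clear zones, and put the plates back at 37 °C until 40 hours. That duration is a working choice on limited evidence. Just as a long enzyme run needs enzyme-free cells, mine needs controls, in this case for meropenem decay. I'll keep a susceptible strain and a disk of 10 µg meropenem plus 5 µg avibactam going equally long, expecting clear zones, and repeat any run in which the susceptible strain grows inside its zone.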